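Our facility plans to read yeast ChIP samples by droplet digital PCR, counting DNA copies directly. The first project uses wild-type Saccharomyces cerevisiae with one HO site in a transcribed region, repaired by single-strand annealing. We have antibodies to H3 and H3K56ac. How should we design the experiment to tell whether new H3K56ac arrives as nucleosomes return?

Start with what the droplets count. After correcting for dilution, IP copies divided by input copies reflects how much target occupied the DNA at fixation. H3 loss and recovery therefore tracks reassembly, and acetylation per histone follows as:

R = (H3K56ac IP/input)/(H3 IP/input).

R reflects both arrival and removal of the mark. At this break, sirtuin deacetylation prevents buildup, so R fails to rise although histones return. More precise counting cannot recover a mark already removed.

Removal must therefore be inhibited in the cells. Split the culture and give one half 25 mM nicotinamide. Even then the rise fades, possibly through histone exchange or incomplete inhibition, so sample closely from HO induction through repair.

The drug could shift the baseline, so divide R by each culture's own precut value. It acts throughout the cell, so measure uncut SMC2 alongside a site 0.6 kb from the break. It could alter repair or H3 recovery, so follow both in each half. If those are similar and R rises only at the treated break, report a local rise consistent with masking by deacetylation.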